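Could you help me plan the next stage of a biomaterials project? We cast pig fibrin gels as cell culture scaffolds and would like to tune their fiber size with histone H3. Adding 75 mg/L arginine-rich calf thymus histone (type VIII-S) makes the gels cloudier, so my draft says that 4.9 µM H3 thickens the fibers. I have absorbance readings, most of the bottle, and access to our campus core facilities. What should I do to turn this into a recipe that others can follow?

The most important change is to stop calling this additive H3. Expect it to consist largely of H4 and H2 variants, with H3 in the minority. Its name reflects amino acid content, and core histones come through purification together. Your 4.9 µM assumes pure H3, and the cloudiness could come from any of the components. I would work in this order.

1. Decide what the recipe needs. If H3 itself matters, repeat the gels with recombinant or individually purified H3. If a blend of core histones will do, keep your bottle.

2. Rewrite the current condition as "75 mg/L mixed core histones (type VIII-S)" and give the lot number. Avoid "H3-enriched" as well.

3. Send this lot, and each later one, for tryptic LC-MS/MS. Ask the facility to combine variants by family and to count shared peptides only once. A small H3 share does not mean their digest failed.

4. Get a second estimate from 15% SDS-PAGE or a quantitative immunoblot, using purified histones as standards. Trypsin leaves H3 in short fragments, so mass spectrometry may undercount it.

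5. Quote molarities only once you have mass fractions. The concentration in µM is the mass fraction times total mg/L, divided by the molecular mass in kDa. Use 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B. If H3 were 15% of your powder, you would have 0.15 × 75 / 15.3, or about 0.74 µM.

6. Cast matched gels with and without the additive, and measure fibers by electron microscopy before claiming thickening. In purified fibrin, this fraction can shift diameter either way and raises turbidity by varying amounts, for reasons that remain untested. Neither readout can tell you which histone you added.

The composition I have described is thinly documented and may differ between lots or suppliers. If your measurements disagree with it, trust them.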